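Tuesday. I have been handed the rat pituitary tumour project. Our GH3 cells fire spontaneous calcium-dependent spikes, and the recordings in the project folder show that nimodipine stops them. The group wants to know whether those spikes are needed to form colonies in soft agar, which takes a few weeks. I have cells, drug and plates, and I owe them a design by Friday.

Most people would dose the flask overnight, rinse and embed. But then my colonies would grow unblocked, from cells that had spent a night compensating for silence. Release could stimulate them, and I might wrongly decide that spikes hold growth back.

So I will put nimodipine in the agar and every feed, checking that spiking stays suppressed. Alongside, I will run vehicle and a rinsed group. I cannot assume GH3 cells rebound, but raised phospho-CREB and extra colonies after rinsing would suggest it. Only the continuously blocked plates address whether spikes are needed.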